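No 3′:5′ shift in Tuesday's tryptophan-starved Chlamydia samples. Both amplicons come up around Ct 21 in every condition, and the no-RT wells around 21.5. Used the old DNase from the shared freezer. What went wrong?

The DNase has most likely failed. A half-cycle gap means roughly 70% of your signal is DNA, which would mask any 3′:5′ shift.

1. Check the no-template wells. If they're also near 21, you have amplicon contamination and need fresh reagents.
2. Otherwise, re-treat Tuesday's RNA with fresh TURBO DNase and buffer, using 2 units for up to 10 µg in 50 µL for 30 minutes at 37°C. Repeat with a second dose, then column purify.
3. Run no-RT wells before making more cDNA. Aim for at least five cycles, ideally ten, behind the RT wells. If DNA persists, dilute the RNA and digest again, or re-extract with acid phenol.

Check every sample, since starved Chlamydia may have less target RNA per genome. You probably won't need to repeat the infection unless clean RNA still shows no shift. Tryptophan-free medium alone may be too mild for polarity, even with trpRBA induced, so in that case add 120 µM indolmycin to it to block tRNA charging, using a fall in ytgD:ytgA as your positive control.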